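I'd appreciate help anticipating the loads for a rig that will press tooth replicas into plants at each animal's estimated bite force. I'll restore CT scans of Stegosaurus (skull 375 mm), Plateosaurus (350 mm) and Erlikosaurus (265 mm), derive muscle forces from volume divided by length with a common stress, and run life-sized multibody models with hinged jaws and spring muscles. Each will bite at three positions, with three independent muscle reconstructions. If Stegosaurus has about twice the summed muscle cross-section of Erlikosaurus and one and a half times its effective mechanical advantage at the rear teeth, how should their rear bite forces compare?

We can start with the balance of moments about the jaw hinge. Bite force equals muscle cross-section times muscle stress times effective mechanical advantage. Stress is shared, so it cancels, leaving two times one and a half. Skull length needs no further correction, because size is already in the cross-sections and lever arms.

Now let's ask what volume divided by length assumes. It works for parallel-fibred muscles whose fibres run their full length. Living reptiles often have pennate jaw adductors with shorter fibres, and these dinosaurs probably did too, so using whole-muscle length could underestimate absolute force. A shared error cancels in our ratio, however. To erase the gap, Erlikosaurus would need three times the correction that Stegosaurus does, and nothing here suggests that.

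We also assume that a rigid, hinged lever suits these jaws. That would be questionable for a highly mobile skull or a strong sideways grinding stroke, but both animals are reasonably treated as closing their jaws mainly vertically. Slight joint sliding or differences in gape would shift the leverage only modestly.

We should therefore expect Stegosaurus to bite about three times as hard as Erlikosaurus at the rear teeth. We can plan the rig around that 3:1 ratio, take the loads in newtons from the models, and leave headroom above the highest Stegosaurus rear-bite estimate.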